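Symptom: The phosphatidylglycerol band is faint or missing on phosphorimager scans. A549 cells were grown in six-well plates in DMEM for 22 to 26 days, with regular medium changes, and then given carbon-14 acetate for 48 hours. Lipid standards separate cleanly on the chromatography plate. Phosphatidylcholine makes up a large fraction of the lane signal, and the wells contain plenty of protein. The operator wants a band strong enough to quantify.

Likely cause: The cultures are too old. Unsplit A549 monolayers progressively lose phosphatidylglycerol synthesis, leaving almost none at three and a half weeks. Respiration drops and cell death becomes common. A longer screen exposure may reveal a trace, but it will still describe a failing culture. A prominent phosphatidylcholine fraction offers no reassurance, since it can increase as the whole lane fades.

Remedy: Start fresh wells at roughly 3,000 cells per square centimetre, or about 29,000 per well, in low-glucose DMEM with 10% serum. Supply 0.5 µCi/mL labelled acetate without serum on day 2 and extract on day 4. If secretion is the priority, label over days 5 to 7 instead. Do not postpone extraction until growth stops or droplets appear.

Verification: Expose samples from days 4, 7 and 10 on one screen, and compare band and whole-lane signals per unit protein. The best day is only approximately known, and heavier seeding probably advances the decline. Assess death in a nonradioactive well using annexin V and propidium iodide.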